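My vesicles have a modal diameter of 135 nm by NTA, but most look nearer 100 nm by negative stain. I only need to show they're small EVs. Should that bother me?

No, that gap is normal, and both numbers fit the usual working definition of small EVs as under about 200 nm.

The two methods are expected to disagree in this direction:

- NTA measures hydrodynamic diameter in liquid, which includes surface proteins, glycans and associated water.
- NTA misses many vesicles below roughly 60 to 70 nm because they scatter so little light, which shifts the distribution upward.
- Negative staining dries vesicles onto a grid, where they often shrink or collapse into the familiar cup shape.

I'd report both values, each labeled with its method, and move on. You could write, "Particles had a modal hydrodynamic diameter of 135 nm by NTA and appeared approximately 100 nm across by negative-stain TEM, consistent with small EVs."

Size shows that they're small, but reviewers will also want evidence that they're EVs. In line with the MISEV guidelines, I'd include the following:

- Show the full NTA distribution and the percentage below 200 nm, ideally from three independent preps, with the dilution and instrument settings.
- Provide a wide-field micrograph and a close-up. To quote an EM size, measure 100 or more vesicles from randomly chosen fields in ImageJ.
- Blot for a membrane marker such as CD9, CD63 or CD81, an internal marker such as syntenin or TSG101, and something that should be depleted, such as calnexin, with cell lysate alongside. Add albumin or ApoA1 if your source contained serum or plasma.

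Run the tetraspanin blots under nonreducing conditions, since many of those antibodies lose their epitope on reduction. It's also worth putting unconditioned medium through the same isolation if you work with cultured cells, because NTA counts supplement particles too.

I'd only revisit the prep if much of the NTA distribution sat above 200 nm or the grids were dominated by clumps and debris. Otherwise, you don't need cryo-EM or another sizing method for this claim.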